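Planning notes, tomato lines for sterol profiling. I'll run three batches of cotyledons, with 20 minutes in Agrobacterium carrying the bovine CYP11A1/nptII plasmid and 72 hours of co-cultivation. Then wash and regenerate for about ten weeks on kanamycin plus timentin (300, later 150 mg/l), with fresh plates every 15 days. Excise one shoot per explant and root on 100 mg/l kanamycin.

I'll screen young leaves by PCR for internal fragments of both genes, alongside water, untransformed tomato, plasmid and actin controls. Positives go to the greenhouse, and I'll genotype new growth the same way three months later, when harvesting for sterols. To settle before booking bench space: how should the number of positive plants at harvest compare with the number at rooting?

Suppose we reach harvest and many positives have vanished, despite perfect controls. What could we have missed? Timentin can leave surviving Agrobacterium, and internal primers can't distinguish its plasmid from integrated DNA. Those bands could fade in the greenhouse.

For that to cause a large drop, though, many untransformed shoots would have to root on 100 mg/l kanamycin and also carry detectable bacteria in young leaves after ten weeks of timentin. Tomato rooting is very sensitive to kanamycin, and sparse bacteria are unlikely to protect it, so this should be occasional. Adding a virulence-gene PCR would check it cheaply.

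We could also have chimeras whose later growth comes from untransformed cells. Prolonged selection, rooting and a positive young leaf together favour substantially transformed shoots, so these should be a small minority too. Silencing wouldn't alter our count, because PCR still detects a silent gene.

We should therefore expect about the same number of positives at harvest as at rooting, perhaps a few fewer through chimerism, carryover or transplant losses. Integrated DNA persists as the plant grows, so let's book space for every rooted, PCR-positive plant.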